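Under the electron microscope, certain antibody fragments cling to single HIV envelope subunits while the three-subunit assemblies nearby stay bare. Neighbouring subunits probably bury the site, since more open assemblies can be bound. Thus a failure to bind may reflect a site's surroundings, even when the partners fit.

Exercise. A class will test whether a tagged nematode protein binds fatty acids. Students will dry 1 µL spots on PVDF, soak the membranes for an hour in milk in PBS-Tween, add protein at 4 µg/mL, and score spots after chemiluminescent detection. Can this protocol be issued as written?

Solution. The lipid is the site, and milk proteins, settling first, probably crowd over it as the neighbouring subunits do. Fatty acid signals can then be faint and inconsistent, and students could wrongly report no binding.

Nothing needs opening up here, because the crowding can be limited by timing. Delete the preliminary soak, which can weaken or erase signals, and let blocking and binding occur together. Have students make fresh 5% skimmed milk in PBS with 0.1% Tween 20, and stir in the protein at 4 µg/mL. Only then should they add the dried membrane, bearing a solvent control spot, and rock it for 1.5 hours at room temperature.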